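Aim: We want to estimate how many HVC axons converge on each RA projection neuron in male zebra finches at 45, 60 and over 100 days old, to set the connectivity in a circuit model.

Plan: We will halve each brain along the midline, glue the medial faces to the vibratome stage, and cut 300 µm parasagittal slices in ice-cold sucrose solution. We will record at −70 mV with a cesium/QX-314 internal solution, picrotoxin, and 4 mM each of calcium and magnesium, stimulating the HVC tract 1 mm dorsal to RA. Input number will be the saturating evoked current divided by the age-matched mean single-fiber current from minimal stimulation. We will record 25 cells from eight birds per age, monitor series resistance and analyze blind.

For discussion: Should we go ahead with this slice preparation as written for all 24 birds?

Our ratio counts only those axons that run unbroken from the stimulating electrode to the recorded cell. We are asking them to stay within a 300 µm slab for a full millimetre, with the cutting plane set by the midline. An axon starting at the centre of the slice and running just ten degrees out of plane drifts about 175 µm over that distance, which is enough to leave it. HVC and RA lie at similar distances from the midline, so we should get responses, but a curving, spreading tract could give good responses while losing many of its fibers.

The recording conditions worry us less. Cesium, QX-314 and resistance monitoring help with voltage control, picrotoxin removes fast inhibition, and high divalents should suppress recruitment through RA collaterals. LMAN input is carried mostly by NMDA receptors, so it should contribute little at −70 mV in 4 mM magnesium.

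None of this reveals severed axons. The surviving fibers would give normal unitary currents, and the maximal response would still reach a convincing plateau, only a lower one. More cells and blind analysis would just make the undercount more precise. Nor can we assume that the loss cancels across ages, since the tract's geometry and myelination may change between 45 days and adulthood. Different survival could then look like pruning, and even a constant loss would put the wrong absolute number into our model.

We can be fairly sure that some axons will be cut, but we do not know whether the fraction is small or large. We should therefore hold off on committing all 24 birds and first run one bird per age with an anterograde tracer in HVC. We would cut one hemisphere as written and section the other to reconstruct the tract, asking how much of the projection to RA stays within a slice from the stimulation site onward. If most does at every age, we proceed unchanged. Otherwise we angle the blocking cut to follow the tract. In either case, the estimates should enter the model as lower bounds.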